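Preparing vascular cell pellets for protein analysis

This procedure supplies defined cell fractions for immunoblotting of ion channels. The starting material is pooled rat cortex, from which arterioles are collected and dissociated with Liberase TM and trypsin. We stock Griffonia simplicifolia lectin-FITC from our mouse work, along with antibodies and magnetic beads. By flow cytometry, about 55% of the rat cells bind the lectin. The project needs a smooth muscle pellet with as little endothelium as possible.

Keep the lectin-binding cells, since they are probably the smooth muscle you need. Experience with mouse brain suggests removing them as endothelium. In these rat digests, that would likely discard the muscle and leave you blotting the unstained endothelial cells.

1. Strip the meninges, remove myelin, and filter gently digested cortex through a 10 µm mesh. Dissociate the retained arterioles on their own to keep out the capillary pericytes and parenchymal cells that pass through.
2. Test a small sample with lectin-FITC and anti-CD31-PE before committing the pool. The pattern has thin support and has not held in every laboratory. Proceed if you see two distinct single-positive populations. With substantial overlap, lectin binding alone cannot define your pellet.
3. Add anti-CD11b on a third fluorophore to this sample. This separates microglia and perivascular macrophages from the CD31-positive endothelium.
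4. Estimate the available muscle so that you can judge whether the pool is large enough. Divide the lectin-positive cells lacking both CD31 and CD11b by all live singlets, and multiply by 100.
5. Label the main suspension with lectin-FITC and with PE antibodies to both CD31 and CD11b. Deplete with anti-PE magnetic beads, which removes both unwanted populations together. Save that fraction as a control.
6. Capture the remaining lectin-positive cells with anti-FITC beads, leaving unlabeled cells behind. Rerun a sample on the cytometer, aiming for roughly nine in ten cells or more to be FITC-positive.
7. Reserve cells for quantitative RT-PCR, because FITC purity only shows that the capture worked. Relative to whole cortex and the saved PE fraction, Acta2 and Myh11 should be enriched, while endothelial, myeloid, glial and neuronal transcripts should be depleted.
8. Mark the pellets "lectin-positive, presumptive vascular smooth muscle" until they pass. Return to step 2 with any new lectin, enzyme or disease model, as binding may change.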